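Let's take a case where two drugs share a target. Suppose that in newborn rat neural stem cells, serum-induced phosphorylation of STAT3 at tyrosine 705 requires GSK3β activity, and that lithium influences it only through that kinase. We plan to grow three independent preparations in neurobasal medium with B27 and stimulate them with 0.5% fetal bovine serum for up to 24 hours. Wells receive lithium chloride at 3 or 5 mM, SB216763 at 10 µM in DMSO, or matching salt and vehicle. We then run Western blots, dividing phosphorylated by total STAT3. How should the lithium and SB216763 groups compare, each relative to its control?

Lithium inhibits GSK3β partly by competing with magnesium, with half-maximal inhibition at roughly 1–2 mM, while SB216763 competes with ATP. If serum needs this kinase to raise STAT3 tyrosine phosphorylation, either route should blunt the response. Dividing by total STAT3 lets us separate that from changes in the amount of protein.

Could SB216763 fail to inhibit the kinase inside our cells? It would have to be excluded or overwhelmed by ATP. But it enters cells readily and inhibits the purified enzyme at tens of nanomolar, and 10 µM is a usual cellular dose that allows for ATP competition. With only 0.5% serum, there is also little added protein to bind it. We have good reason to expect it to work.

Both drugs should therefore lower the ratio of phosphorylated to total STAT3 relative to their own controls, most visibly when the serum response peaks. The reductions need not be equal, and 5 mM lithium will probably suppress somewhat more than 3 mM.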